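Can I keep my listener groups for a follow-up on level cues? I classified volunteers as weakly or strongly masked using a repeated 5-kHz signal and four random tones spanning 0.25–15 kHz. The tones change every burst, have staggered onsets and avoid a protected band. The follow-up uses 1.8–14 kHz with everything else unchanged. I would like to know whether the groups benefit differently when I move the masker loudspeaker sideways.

Remeasure everyone with both ranges interleaved, and allow for thresholds about 20 dB higher with the new one. Your groups may largely merge.

Weakly masked volunteers do well because they hear the signal apart from widely scattered tones. Confine those tones to about three octaves around it and much of that advantage goes. Strongly masked volunteers have little advantage to lose. A density calculation misses this, predicting the same few decibels for everybody.

Get each person's quiet threshold, followed by a threshold with the masker tones within a third of an octave of 5 kHz, using your normal count, level and timing. The second value is your best initial guess for the new co-located condition, so begin staircases comfortably above it. Trust it over the 20 dB figure, which has only modest support.

For spatial benefit, subtract the separated threshold from the co-located threshold for the same range. Check whether anyone with little benefit was already near quiet. Also be prepared for high-pass maskers to produce heavy masking with little release.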